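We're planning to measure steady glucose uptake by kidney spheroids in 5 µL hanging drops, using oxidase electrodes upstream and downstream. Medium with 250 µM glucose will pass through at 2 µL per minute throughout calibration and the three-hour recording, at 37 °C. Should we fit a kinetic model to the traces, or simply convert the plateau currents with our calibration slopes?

Hours of recording in so little liquid do give me pause, as a sensor can be misled by a backlog of its own reaction product. In a stopped drop, hydrogen peroxide from the oxidase can accumulate, making glucose look high and uptake low, and a kinetic model is then called for.

But that backlog needs standing liquid. Your flow replaces a drop's volume every two and a half minutes, carrying peroxide off during measurement just as it does during calibration.

Use the slopes. Subtract background, convert each plateau to concentration, and multiply the upstream-to-downstream difference by 2 µL per minute. Divide by the number of spheroids between the electrodes.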